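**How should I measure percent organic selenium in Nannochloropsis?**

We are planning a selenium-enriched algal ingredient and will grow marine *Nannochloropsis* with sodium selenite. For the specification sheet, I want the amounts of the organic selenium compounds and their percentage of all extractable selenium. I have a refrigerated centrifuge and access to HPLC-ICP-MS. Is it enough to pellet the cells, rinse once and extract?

With one rinse, your percentage could reflect leftover selenite as much as the alga's metabolism. In *Effrenium voratum* and non-calcifying *Gephyrocapsa huxleyi*, at stationary phase with 100 µg Se/L, successive saline washes cut extract selenite sharply. Phosphate cuts it further and leaves organic selenium mostly intact, so the organic percentage rises. That isn't established for your alga, so test it before fixing a specification.

1. Take six equal portions of one culture and pellet them at 5,700 × g for 20 minutes at 4 °C. Don't substitute GF/C filters, which can leave several times more selenite.
2. Prepare a wash of 0.6 M NaCl, 2.38 mM NaHCO₃ and 25 mM sodium phosphate at pH 7.5. Make a phosphate-free version with the same pH and osmolality, and chill both on ice.
3. Resuspend three pellets in each. Centrifuge at 3,800 × g for 10 minutes at 4 °C and pour off the liquid. Do this three times altogether.
4. Carry a cell-free medium blank through the procedure, keeping timing and extraction identical for all tubes.
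5. Quantify peaks per recovered cell, so that lost cells don't look like removed selenium. Check the selenite peak by standard addition.

If phosphate brings down the organic peaks as well, suspect leaking cells and leave it out. If selenite doesn't move, stay with plain saline, though both treatments may have left some outside the cells. If selenite is the only thing that drops, use three phosphate washes for your organic selenium assay. That outcome doesn't tell you where the selenite was, even if the outside is the likelier place.

On the sheet, call the residual peak putative, wash-resistant selenite and give the percentage for both washes. For the dose a consumer would receive, surface selenium counts too, so analyze the ingredient as sold, without a phosphate wash.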